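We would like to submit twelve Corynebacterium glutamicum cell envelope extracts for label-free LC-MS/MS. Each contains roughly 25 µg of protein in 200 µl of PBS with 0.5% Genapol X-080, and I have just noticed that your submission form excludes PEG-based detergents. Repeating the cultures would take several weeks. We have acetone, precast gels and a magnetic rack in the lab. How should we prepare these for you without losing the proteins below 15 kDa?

Please use SP3 bead cleanup, which removes Genapol and generally retains small proteins well. You will need carboxylate-coated magnetic beads, but no new cultures. Try it first on a spare extract or a small pooled aliquot.

1. Reduce with 5 mM DTT for 30 minutes at 56 °C in low-binding tubes, then alkylate with 15 mM iodoacetamide for 30 minutes in the dark at room temperature.
2. Add 500 µg of washed beads, then ethanol to 80% final. Mix for 10 minutes.
3. Collect the beads on the magnet, saving the supernatant until recovery is confirmed.
4. Wash four times with 1 ml of 80% ethanol. Change tubes at the last wash, since detergent clings to plastic.
5. Digest overnight at 37 °C with 0.5 µg trypsin in 50 µl of 50 mM ammonium bicarbonate.
6. Remove the beads, freeze the peptides and send us the pilot to check for residual detergent. Then process all twelve together.

If you cannot get beads, concentrate the samples, run them about 1 cm into a gel, fix, stain with Coomassie and submit the entire protein zone, including the dye front. Avoid acetone precipitation alone, as small proteins can be recovered unevenly and detergent may remain. Please mention the Genapol on your form.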